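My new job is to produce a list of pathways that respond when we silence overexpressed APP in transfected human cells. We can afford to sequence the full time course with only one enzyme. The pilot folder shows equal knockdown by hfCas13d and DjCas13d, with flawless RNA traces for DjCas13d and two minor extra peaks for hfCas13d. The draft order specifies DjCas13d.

Any collateral damage will end up in my list looking like APP biology, so the enzyme choice comes first. These traces cannot justify it. DjCas13d can perturb hundreds of genes without breaking rRNA, while hfCas13d may break some and still be cleaner. I will keep both candidates and transfect triplicates in a common backbone with untargeted mCherry. After 48 hours I will subtract background and calculate targeting over non-targeting fluorescence for each enzyme. If knockdown remains comparable, the time course goes to whichever ratio lies closer to one, whatever its trace shows.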